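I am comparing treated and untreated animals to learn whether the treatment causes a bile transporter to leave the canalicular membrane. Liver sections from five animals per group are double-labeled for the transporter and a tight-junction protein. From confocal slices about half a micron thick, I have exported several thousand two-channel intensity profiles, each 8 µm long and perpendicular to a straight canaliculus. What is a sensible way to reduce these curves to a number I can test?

Build the number around the two junction peaks, and ignore the central stretch between them. Although the center looks like the purest membrane signal, your slice may be sampling either microvilli or fluid there. This probably explains why center/cytoplasm and inside/total measures understate differences.

Begin by screening the junction channel alone. A usable curve has level tails, peaks roughly 0.8–2.5 µm apart and within 15% in height, and a minimum under 20% of the shorter peak. Rank by symmetry and valley depth equally, and use the leading 20–30 from each image.

Then switch to the transporter channel. Measuring outward from each junction peak, integrate from −0.25 to +0.25 µm for M and from 0.25 to 0.75 µm for N. For F, integrate a 1 µm interval farther out. Pool the two sides and take **M/(N + F)**. Retrieval pushes it down.

Run your test on animal averages. The supporting evidence is modest, so verify that untreated animals resemble one another and that established retrieval produces a decrease.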